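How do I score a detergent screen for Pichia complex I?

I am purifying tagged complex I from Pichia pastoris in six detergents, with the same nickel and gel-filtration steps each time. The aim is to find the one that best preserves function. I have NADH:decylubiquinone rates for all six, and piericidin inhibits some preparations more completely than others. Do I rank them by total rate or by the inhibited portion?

Rank them by a new measurement with deamino-NADH. Pichia also has an alternative NADH dehydrogenase, NDH2, which reduces quinone and is unaffected by piericidin. Total NADH rates could therefore reward a detergent for carrying over the wrong enzyme. The inhibited portion alone won't tell you whether the remainder is a contaminant or altered complex I.

Deamino-NADH is a substrate for complex I but essentially not for NDH2. Assay every preparation in the same lipid-containing buffer with 200 µM deamino-NADH and 200 µM decylubiquinone, with and without 1 µM piericidin A. Activity in µmol/min/mg is the magnitude of the A340 − A380 slope per minute, divided by (4.81 mM⁻¹ cm⁻¹ × path in cm × protein in mg/mL).

NDH2 can survive those two columns in Yarrowia preparations, but I can't say whether it does in your detergents. Parallel NADH wells will tell you, since carryover produces insensitive activity with NADH alone.

Use fully inhibited, healthy enzyme as the baseline, and adjust for complex I content only where rates clearly exceed it.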